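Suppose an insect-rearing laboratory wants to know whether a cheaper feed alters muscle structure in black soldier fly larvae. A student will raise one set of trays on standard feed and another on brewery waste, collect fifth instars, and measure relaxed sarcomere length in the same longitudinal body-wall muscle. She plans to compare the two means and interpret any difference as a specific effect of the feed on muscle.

**Question 1. What else could separate the two means, even though all the larvae share an instar?**

The feeds may produce larvae of different sizes. In Drosophila ventral-longitudinal muscles, relaxed sarcomere length correlates with larval size, and it is very likely that this persists within the third instar. If soldier flies behave similarly, shorter sarcomeres could simply accompany poorer growth. However, the fly findings vary from lab to lab, and it remains open whether they apply to other species or to size differences caused by food. She has to test the relationship herself.

**Question 2. How can she estimate the contribution of size?**

She should take about 20 standard-fed fifth instars covering a broad size range. All need identical relaxation, pinning and fixation, since pulling a preparation lengthens both the fibre and its sarcomeres and can create a false trend. For one identified muscle, she plots sarcomere length against fibre length and fits a line. She then measures fibres in both feed groups, matching their ages because age might be the real driver, and calculates:

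Size contribution = slope × difference in mean fibre length.

She compares this with the smallest feed effect she would care about.

**Question 3. What should she do with that estimate?**

If it is safely negligible, her original comparison stands. If it is appreciable, one practical option is to compare only fibres in a length interval common to both groups. Their mean lengths should then be close, and the remaining difference times the slope should be small beside the effect of interest.

If size matters and the feed itself shifts fibre length, she should first try a model containing both feed and fibre length. How fully this corrects the comparison is uncertain, and it can remove a real effect if shorter sarcomeres are making the fibres shorter. She should therefore report both adjusted and unadjusted differences, and claim an effect beyond size only if it survives the correction.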